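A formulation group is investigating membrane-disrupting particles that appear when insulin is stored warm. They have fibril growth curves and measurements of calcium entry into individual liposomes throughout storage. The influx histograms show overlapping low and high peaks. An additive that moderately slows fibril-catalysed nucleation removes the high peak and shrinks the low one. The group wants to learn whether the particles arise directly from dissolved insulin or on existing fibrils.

When samples are diluted until only 10–20% of liposomes respond, most events reflect one particle. Histograms then add:

H(n,t) = a(t)A(n) + b(t)B(n).

Here n is ions per event, and A and B are normalised shapes taken where each population dominates. Fitting gives the counts a and b, provided the residuals show no pattern.

Each count equals, up to a constant, the particles present multiplied by their active fraction. Consequently, the treated-to-control count ratio equals the abundance ratio multiplied by the active-fraction ratio. Moderate inhibition of nucleation should give a moderate abundance change at each reaction's own half-time. A count of zero therefore suggests neutralisation, which can strike particles of either origin.

Origin must instead be established through dependence on fibrils. Particles made on fibrils should accumulate as fibrils grow, dominate with about 2% seeds, and decrease under an unrelated secondary-nucleation inhibitor. Primary particles should precede fibrils, dwindle with seeding, and survive that inhibitor. The vanished peak could well be primary.

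Require agreement, and test neutralisation by dosing already aged insulin with the additive. These expectations come from Aβ42 and need verifying for insulin.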